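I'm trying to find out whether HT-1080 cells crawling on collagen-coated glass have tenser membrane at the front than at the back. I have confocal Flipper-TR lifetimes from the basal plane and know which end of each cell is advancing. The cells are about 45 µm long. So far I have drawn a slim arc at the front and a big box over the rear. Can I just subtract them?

Redraw them first. On glass, the outermost 1–2 µm reads high at both ends, probably because it includes free membrane with a lifetime about 0.25 ns longer. Your arc is mostly rim while your box dilutes it, which alone could create a difference.

Use matched regions, each reaching 10 µm inward from its edge, and calculate Δτ = front mean − rear mean. The rims then approximately cancel. That depth is a rule of thumb, so inspect the profiles: the front should decline over 10 µm or more, and the rear should settle within a few.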